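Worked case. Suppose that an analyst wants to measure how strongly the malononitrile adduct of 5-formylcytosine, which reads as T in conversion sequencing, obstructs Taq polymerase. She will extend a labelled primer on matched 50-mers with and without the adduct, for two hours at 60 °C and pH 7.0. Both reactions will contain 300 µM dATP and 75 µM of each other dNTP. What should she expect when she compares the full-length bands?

The measurement lumps together two events, filling an ambiguous position and moving on from it. Where alternative substrates can fill a position, and differ in how well they support the next step, the apparent strength of the obstacle depends partly on the mixture supplied.

Which substrate causes trouble has to be learned by experiment. Thermo Sequenase, a Taq derivative, inserts both A and G opposite this adduct at pH 7.0, and pauses after A. For KlenTaq, another derivative, the fraction receiving A is approximately 1.7[dATP]/(1.7[dATP] + [dGTP]), or about 85% at her fourfold excess. If Taq resembles its relatives, she should see a weakened full-length band and truncated products near the adduct. She would then attribute wholly to the adduct an obstruction that her own mix had worsened.

She can test this by adding a second pair of reactions containing 37.5 µM dATP and 150 µM dGTP, with dCTP and dTTP unchanged. The formula now gives about 30% A, although it predicts insertion and cannot supply band intensities. If A is responsible for pausing in Taq too, signal should shift from the stalled bands to full length, while the unmodified template will reveal any stops due simply to scarce dATP. She should report each result with its nucleotide ratio and, if the shift appears, use the low-dATP, high-dGTP mix when she needs clean read-through.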